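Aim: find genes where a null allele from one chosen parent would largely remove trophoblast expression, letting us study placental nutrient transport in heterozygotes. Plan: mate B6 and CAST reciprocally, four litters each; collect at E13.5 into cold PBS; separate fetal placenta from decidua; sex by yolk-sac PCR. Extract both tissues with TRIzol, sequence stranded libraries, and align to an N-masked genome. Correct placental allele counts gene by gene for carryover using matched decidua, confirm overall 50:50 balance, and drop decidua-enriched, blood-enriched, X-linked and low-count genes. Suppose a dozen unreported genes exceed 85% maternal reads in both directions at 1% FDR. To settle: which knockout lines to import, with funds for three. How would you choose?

An excess of maternal reads can arise because trophoblast silences the paternal allele, or because the RNA comes from the mother's own cells. Reciprocal crosses and N-masking deal with strain effects and mapping bias, while dropping X-linked genes removes the effect of paternal X inactivation. An inbred mother's cells, however, look entirely maternal in both directions, and a 1% FDR cannot distinguish them from imprinting.

The decidual correction and filters should handle ordinary dissection carryover and circulating blood. They assume, though, that maternal material in the placenta resembles those references. Maternal immune cells lodged in the tissue, or decidual cells adhering at the junctional zone, may strongly express genes that are scarce in bulk decidua and blood. Such genes would appear placenta-enriched, receive little correction, and exceed 85% maternal reads if trophoblast barely expressed them. Overall balance would remain near 50:50. A dozen candidates could therefore appear with no new imprinting at all, and ranking by maternal bias could favour the worst artefacts.

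Separating these explanations requires a mother carrying an allele that her fetus lacks. Transferring hybrid embryos into a third strain would work, but a backcross is simpler. When F1 females are mated to B6 males, about half the fetuses are B6/B6 at any candidate locus, so CAST reads in their placentas must come from maternal cells. A transcript made by those cells should be roughly half CAST regardless of fetal genotype, allowing for strain effects. A truly imprinted transcript should show almost no CAST reads in homozygotes and mostly CAST reads in heterozygous littermates.

The risk of importing lines for maternal-cell genes is substantial, and could plausibly affect most of the list. Imports should wait for one added check: this backcross, with yolk-sac genotyping and targeted allele counting at E13.5. Up to three genes that pass can then be chosen by completeness of paternal silencing and relevance to labyrinth transport, leaving the money unspent if none passes.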